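**Converting germline rows to hours in C. elegans**

In C. elegans hermaphrodites at 20°C, germline nuclei cross fewer rows per hour as meiotic prophase advances. This matters when you time a treatment, such as auxin depletion, or infer where scored nuclei were when it began. Across mid-to-late pachytene, the usual rule of one row per hour makes exposures about a third too short and overestimates distance traveled by about half.

Nuclei move about 1.2 rows per hour from the transition zone into early pachytene, counting from the distal tip. Counting back from the end of pachytene, where rows narrow to two nuclei, they move about 0.8 rows per hour starting 20 rows back and 0.57 starting 12 rows back. Each rate is an average over 10–12 hours. The gonad lengthens meanwhile, so use each rate with its own landmark.

Wider rows explain part of the slowdown. Checkpoint signaling, apoptosis or counting from opposite ends might contribute, but this has not been shown.

Regional rates are a workable way to convert, though their predictions are not proven better than the usual rule's.

- **To infer a starting position,** use rows = rate × hours. Across mid-to-late pachytene, use 0.68 rows per hour, so 18 hours covers about 12 rows.
- **To plan an exposure,** use hours = rows ÷ rate for the region crossed, and allow for any depletion lag.
- **To express position as a fraction of pachytene,** calculate it with age-matched lengths at both treatment onset and dissection, and report both. Pachytene grows from about 20 rows at L4 to over 40 a day later and over 60 after two days, so after long exposures the answers can differ by about 20 percentage points.

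To check, photoconvert rows 19–21 before pachytene's end at 405 nm in at least five Dendra2::H2B gonads under your conditions. Recount from that end after 10 hours. If bands move about eight rows, use these rates. Otherwise, use yours and measure late pachytene too. Without Dendra2, bracket the calculated exposure and choose the shortest giving the full effect.

These rates apply to one tagged strain, with no detectable age difference from 12 to 48 hours after L4. The overall average is reported to be unaffected by auxin or genetic background, but the regional rates are not established for auxin-treated worms, meiotic mutants or other temperatures.

Keep one row per hour for a rough average from meiotic entry. When timing depends on mid or late pachytene, start from the regional rate.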